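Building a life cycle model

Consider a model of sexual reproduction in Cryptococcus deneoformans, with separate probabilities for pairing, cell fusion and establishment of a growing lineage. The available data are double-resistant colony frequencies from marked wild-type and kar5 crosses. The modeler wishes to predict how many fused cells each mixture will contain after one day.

Colony frequency cannot supply the fusion probability, because it already includes establishment. Although this species can form dikaryons, its nuclei often unite early, and one kar5 parent can lower recovery three- to fourfold without a matching fall in fusion. The model would therefore predict too few fused cells.

Instead, score fluorescent label transfer in about 100 conjugating pairs per cross. Scale fusion by F, the mutant-to-wild-type ratio of fused fractions. Scale establishment by R/F, where R is the corresponding ratio of colony frequencies. This indirect estimate assumes equal pairing and should be checked by tracking single products.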